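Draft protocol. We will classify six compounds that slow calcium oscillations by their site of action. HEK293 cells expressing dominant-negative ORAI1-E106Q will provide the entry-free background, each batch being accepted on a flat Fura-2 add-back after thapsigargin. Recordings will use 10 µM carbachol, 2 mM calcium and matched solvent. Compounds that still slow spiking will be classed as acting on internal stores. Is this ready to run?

Comments. The classification works by elimination, and assumes that a suppressed process contributes nothing. But a remnant can pass an acceptance test and still dominate a more responsive assay. Irradiated soil can seem sterile at first, for example, while holding a few survivors that may multiply and be counted as the strain added later.

Your batch test could similarly overlook a small calcium influx that keeps the stores supplied. A compound that blocked this influx would slow spiking, and you would file an entry inhibitor under the wrong target.

A flat add-back is insufficient evidence of an entry-free background. HEK293 cells can keep oscillating with E106Q, probably on entry that Fura-2 cannot resolve, even though HSG salivary cells largely stop. Amend the draft as follows.

1. Record control, mutant and ORAI triple-knockout cells together under your assay conditions.
2. Treat mutant cells with 5 µM Gd3+. Loss of spiking points to residual entry.
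3. Compare spike frequencies as well as oscillating, plateau and nonresponding fractions.
4. If the mutant outlasts the knockout, drop it as the background and test the compounds on the knockout's initial release spikes.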